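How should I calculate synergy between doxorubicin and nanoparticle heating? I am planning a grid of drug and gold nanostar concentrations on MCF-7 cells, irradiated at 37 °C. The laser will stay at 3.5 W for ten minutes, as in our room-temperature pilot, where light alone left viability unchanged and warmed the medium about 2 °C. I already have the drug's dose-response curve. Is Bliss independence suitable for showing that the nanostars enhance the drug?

Accepted answer: Bliss is reasonable, but reset your laser power first. At 37 °C, particle-free cells may withstand only a fifth to a third of what they did on the bench. Your 3.5 W will probably do damage itself, which you would misattribute to nanostars. A two-degree bulk rise gives a reassuring thermal dose but may understate heating at the monolayer.

Under your final warm conditions, irradiate plain cells at 0, 0.35, 0.7, 1.05, 1.4 and 1.75 W. Read blank-corrected viability a day later against equally warmed dark wells, backed by counts and a death stain. Stay below where the curve starts falling, with at least 90% survival in three repeats. Little evidence exists on how the shift varies among lines, so this check matters.

Now run the grid with nontoxic nanostar loadings, washing away free particles. Include untreated, laser-only, particle-only and drug-plus-laser controls. Using surviving fractions, Bliss predicts S(drug) × S(nanostars with light). Combined survival reproducibly below that product supports synergy, and the drug-plus-laser wells show whether light alone explains it.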